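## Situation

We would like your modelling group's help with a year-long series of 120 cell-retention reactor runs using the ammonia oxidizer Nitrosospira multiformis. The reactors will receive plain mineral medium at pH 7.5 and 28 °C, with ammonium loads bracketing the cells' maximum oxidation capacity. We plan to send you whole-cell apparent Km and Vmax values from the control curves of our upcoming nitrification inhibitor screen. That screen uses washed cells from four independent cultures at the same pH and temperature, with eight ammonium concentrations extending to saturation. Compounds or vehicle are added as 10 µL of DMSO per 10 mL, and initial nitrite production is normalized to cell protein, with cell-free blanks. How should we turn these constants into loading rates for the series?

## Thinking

Let's trace what those constants will actually measure. You record nitrite per minute per milligram of protein, which requires ammonia to reach the monooxygenase, be oxidized, and pass through hydroxylamine to nitrite. We then assume that a reactor cell does the same at the same ammonium concentration.

The true substrate is free ammonia, so a pH or temperature mismatch would shift Km, but you have matched both. Your concentrations reach saturation, so Vmax isn't an extrapolation. Blanks cover abiotic nitrite, and four cultures give us biological variation. Cells may adapt over a year, but starting constants can still reasonably set starting loads.

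What else is in the control tube, though? It gets vehicle, and 10 µL in 10 mL is 0.1% DMSO, or about 14 mM. The reactors get none. At pH 7.5, only about 2% of the ammonium is free ammonia, so around Km the solvent probably outnumbers the substrate by hundreds to one. I know that ammonia monooxygenase is promiscuous and interacts with many small organic molecules, including sulfur compounds. Labs have had mixed results on whether 0.1% DMSO shifts these constants. I don't know how strongly this dose affects your strain, so inhibition is a risk, and your design cannot reveal it because every curve contains the solvent.

That may be tolerable for ranking inhibitors, but we need absolute values. Competition would inflate Km, while other inhibition could lower Vmax, and either could give a perfectly tidy curve. If Vmax were depressed by a third, a supposed 120% overload would be only 80% of real capacity, and the series could miss the transition it was built to bracket.

So I wouldn't set loads from the vehicle curves alone. Run the same eight concentrations on the same four cultures with water replacing DMSO, and send us those constants. We'll calculate capacity as solvent-free Vmax times measured retained protein per litre, set loads on both sides of it, and predict residual ammonium below capacity as Km times load divided by the difference between capacity and load. If the paired curves agree, we can happily use both.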